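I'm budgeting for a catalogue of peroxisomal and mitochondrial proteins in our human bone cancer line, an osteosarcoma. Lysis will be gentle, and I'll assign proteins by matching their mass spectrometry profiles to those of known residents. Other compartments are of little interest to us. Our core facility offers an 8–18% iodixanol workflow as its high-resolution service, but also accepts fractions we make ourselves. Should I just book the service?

Try making your own by differential centrifugation first. The service's higher resolution applies to the map as a whole. In gently lysed osteosarcoma cells your two organelles run close on that gradient. They remain distinguishable, but a fine series of pelleting steps separates them better, in roughly a third of the full gradient workflow's fractionation time.

Break the cells with a ball-bearing homogeniser in detergent-free isotonic sucrose. After a 200 × g clearing spin, work upwards through nine pellets to 120,000 × g, keeping the final supernatant. Don't worry about pellet purity.

Experience is mixed across labs, and mouse liver separates nicely with pelleting plus denser iodixanol, so verify this in your line. Blot the whole series for your two organelles and for endoplasmic reticulum, lysosomes and endosomes. Endosomal proteins mimic the peroxisomal pattern in another human line and could inflate your catalogue.

Should the patterns coincide, try a denser gradient after pelleting or accept a joint category. If both targets are reproducibly distinct from each other and the other markers, send the core your own fractions, one multiplex per replicate.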